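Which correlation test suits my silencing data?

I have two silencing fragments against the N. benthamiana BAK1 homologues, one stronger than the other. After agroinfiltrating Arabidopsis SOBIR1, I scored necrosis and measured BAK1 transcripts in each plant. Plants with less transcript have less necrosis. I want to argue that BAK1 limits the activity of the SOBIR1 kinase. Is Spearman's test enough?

Even an excellent correlation could credit kinase activity with an effect of receptor dose. BAK1 knockdown reduces SOBIR1 accumulation, so your best-silenced plants may also hold the least receptor. The high abundance of kinase-dead SOBIR1 is no reassurance, because losing a partner differs from losing catalysis.

Quantify SOBIR1 for both fragments and the control, using immunoprecipitates from equal protein about 40 hours after infiltration with P19. Any decline confounds the correlation.

Next, compete with native BAK1 in unsilenced plants using untagged D416N and C408Y variants, with wild-type BAK1 and a neutral construct for comparison. Infiltrate SOBIR1 and each partner at OD600 0.5 and P19 at 1, then adjust for comparable receptor amounts. Stain gels of the purified receptor with Pro-Q Diamond, then Sypro Ruby, and divide the first intensity by the second. Set the neutral treatment to 100% and gauge background with kinase-dead receptor.

If both necrosis and this ratio fall below the wild-type BAK1 values, you have evidence that SOBIR1 signalling needs functional BAK1.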